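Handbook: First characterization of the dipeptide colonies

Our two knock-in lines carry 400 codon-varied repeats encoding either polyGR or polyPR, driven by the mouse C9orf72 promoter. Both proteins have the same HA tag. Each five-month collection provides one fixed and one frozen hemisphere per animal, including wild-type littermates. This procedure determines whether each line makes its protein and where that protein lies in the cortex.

Expect polyPR sections to resemble wild type with both anti-HA and anti-PR, even when polyGR stains clearly. Start with the frozen hemisphere.

1. Run quantitative RT-PCR with one primer across an upstream exon junction and one in HA, avoiding the repeat and the wild-type allele. Calculate 2^(−ΔΔCt) against a housekeeping gene and the polyGR line.
2. Homogenize tissue in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Keep the supernatant, where unstainable polyPR can still be detected.
3. Run an electrochemiluminescence sandwich immunoassay for each repeat. Wild type defines background, and the other line checks specificity.
4. Pilot both stains, with polyGR as the tag control and, ideally, known polyPR aggregates as the repeat control. Both stains need accessible epitope, so they can fail together.
5. Measure localization only above wild-type background. Report positive lysate with negative sections as "expressed, localization unknown."

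This expectation rests on one pair of lines and its cause is unresolved, so keep the pilot.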